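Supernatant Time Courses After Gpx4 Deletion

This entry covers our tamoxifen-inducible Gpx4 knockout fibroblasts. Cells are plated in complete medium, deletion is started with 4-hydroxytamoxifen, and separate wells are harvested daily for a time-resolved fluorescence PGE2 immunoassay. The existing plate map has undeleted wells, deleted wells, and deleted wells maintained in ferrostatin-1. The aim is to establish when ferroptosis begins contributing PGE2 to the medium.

On this map, only deleted cells ever receive ferrostatin-1. The compound can also diminish prostaglandin release from intact cells, so overlapping rescued and undeleted curves could conceal a persistent response to deletion.

1. Add undeleted wells with ferrostatin-1 at every harvest. They are the reference for rescued wells, and comparing them with untreated wells reveals any baseline drop.

2. Incubate complete medium without cells for each harvest. Score release only when deleted wells exceed both this and undeleted wells, because failing cells leave medium oxylipins unconsumed.

3. Record cell number and death daily, since unequal growth also shifts concentrations.

4. Verify that ferrostatin-only readings clear the quantification limit, because they become a denominator.

5. Calculate each day's deleted-to-undeleted ratio with and without ferrostatin-1, and test the deletion-by-drug interaction on log concentrations. A ratio that clearly falls to around one with the drug shows a block beyond baseline suppression. Comparable ratios leave dependence undecided.

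6. Report concentrations and confidence intervals with the ratios, so readers can see both the baseline shift and the uncertainty.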